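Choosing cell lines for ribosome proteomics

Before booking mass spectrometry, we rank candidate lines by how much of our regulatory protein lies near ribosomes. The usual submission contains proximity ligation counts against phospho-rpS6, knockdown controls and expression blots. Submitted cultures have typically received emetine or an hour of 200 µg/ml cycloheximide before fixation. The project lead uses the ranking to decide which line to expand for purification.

1. Put rankings from those treatments on hold. Both can deplete regulators from stalled ribosomes, hiding your best line.
2. Repeat with vehicle and with 100 µg/ml cycloheximide for 15 minutes at 37 °C, fixing promptly. Gentler exposure is likelier to preserve association.
3. Blot for phosphorylated and total eIF2α, because increased phosphorylation flags initiation arrest.
4. Require baseline phosphorylation and a dot ratio, (treated − knockdown)/(vehicle − knockdown), near one in every line, since evidence for this recipe covers only one protein.
5. Rank by background-subtracted counts, using vehicle throughout if any line fails, so that drug sensitivity does not decide your choice.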